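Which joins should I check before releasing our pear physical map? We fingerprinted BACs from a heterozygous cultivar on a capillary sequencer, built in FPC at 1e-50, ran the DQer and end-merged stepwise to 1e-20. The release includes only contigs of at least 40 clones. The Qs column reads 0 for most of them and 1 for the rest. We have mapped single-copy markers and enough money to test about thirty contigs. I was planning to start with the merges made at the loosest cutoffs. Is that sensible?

Yes, start with those merges.

I would advise a different order if some contigs still held about 20% or more questionable (Q) clones. The DQer only retries contigs at stricter cutoffs, so a false join with strong band sharing can survive from the initial build, along with its Q clones. A merge audit would miss it. But your worst case is one Q clone in 40, or 2.5%, and a lone Q clone means little. You have no Q-rich contigs to move up the queue.

Sort the merges by cutoff and, beginning with the loosest, test your markers on several clones from each side. Call a contig chimeric if at least two clones anchor to one linkage group and at least two others to another. Look for distant clusters within a group too. Undo any merge shown to be false. If just one clone disagrees, remove it or correct its marker assignment and keep the contig.

Labs have had mixed results with Q clones as a warning sign, so include a few random contigs to check for errors elsewhere.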